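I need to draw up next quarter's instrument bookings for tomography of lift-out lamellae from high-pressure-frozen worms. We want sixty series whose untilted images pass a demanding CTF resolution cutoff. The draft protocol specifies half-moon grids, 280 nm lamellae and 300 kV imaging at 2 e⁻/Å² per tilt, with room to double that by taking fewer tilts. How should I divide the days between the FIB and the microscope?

The schedule depends on the pass rate, and my only reserve for improving it is more signal from the same deep specimen. That rescues measurements limited by random scatter. It does little where contributions from different depths overlap out of register, since the overlap is the same at any brightness.

In these slabs, the contributions would be Thon rings from a 280 nm range of defocus, probably blurring at the outer edge. I could book weeks of imaging on the assumption that dose will lift the yield, then fall short of sixty with no milling time left.

In cellular lamellae, untilted images gain confidence score from about 1 to 9 e⁻/Å² but almost no fitted resolution, which goes with local thickness. The evidence is from one cell type, so for worm tissue I have a suspicion that needs a pilot.

I will book a short session first, with lamellae from roughly 150 to 280 nm, and compare 2 and 4 e⁻/Å² at matched thickness. If the pattern carries over, both doses should fall on one curve of fitted resolution against thickness. Where that curve meets our cutoff will set the milling target, and the fraction of areas that thin will set the number of lamellae. Until then, I will reserve enough FIB days to reach about 180 nm and keep the microscope dates provisional.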